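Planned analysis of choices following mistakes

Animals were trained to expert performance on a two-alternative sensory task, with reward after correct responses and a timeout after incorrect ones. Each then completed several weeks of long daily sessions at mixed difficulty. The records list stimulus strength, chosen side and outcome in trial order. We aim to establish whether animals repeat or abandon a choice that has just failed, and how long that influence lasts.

Such records usually mix attentive performance with episodes of choosing one side regardless of the stimulus. These episodes supply disproportionately many errors, so pooling can turn switching into apparent repetition. Trimming session ends misses mid-session episodes. Our primary analysis will therefore separate trials by engagement.

We will fit a hidden Markov model with logistic stimulus and bias terms in each state (a GLM-HMM), using multiple initialisations and comparing one to four states on held-out sessions. States with steep psychometric curves and few easy errors count as engaged. Assignment will require posterior probability above 0.8, with other thresholds checked.

Per animal, we will regress choice on session bias, stimulus, and seven original-sequence lags of rewarded and unrewarded choices. We will report engaged, disengaged and pooled weights with intervals and error counts.

Flat positive error weights and repetition rising over consecutive errors indicate contamination, and both should disappear in engaged trials. Evidence for sign reversal comes from one task, and selection can itself create switching, so we will also run everything on simulated state-switching animals without history effects.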